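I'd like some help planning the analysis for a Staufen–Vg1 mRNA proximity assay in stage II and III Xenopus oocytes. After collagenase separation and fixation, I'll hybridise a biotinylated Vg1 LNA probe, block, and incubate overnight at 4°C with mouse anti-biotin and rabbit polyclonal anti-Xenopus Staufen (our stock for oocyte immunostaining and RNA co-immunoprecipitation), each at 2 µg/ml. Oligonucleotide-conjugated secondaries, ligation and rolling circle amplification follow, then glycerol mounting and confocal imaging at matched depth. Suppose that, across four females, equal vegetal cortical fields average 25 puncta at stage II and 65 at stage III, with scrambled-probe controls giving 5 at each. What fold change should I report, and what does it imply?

Before fixation, each oocyte spends some time being loosened from its neighbours in collagenase, and harsh digestion could stress it or disturb its cortex. The enzyme acts outside the cell, however, while Vg1 localisation develops over days. Routine separation would have to strip about two thirds of the cortical signal selectively from stage II to create this difference, which is unlikely in intact oocytes handled alike.

Fixation then crosslinks Staufen among its RNA and protein partners, raising the possibility that its epitopes become hidden. That would be a serious concern for an antibody known to work only on denatured protein. This one is polyclonal and already serves for oocyte immunostaining and RNA co-immunoprecipitation, so it recognises both fixed Staufen and Staufen within complexes. Signal well above the scrambled control at both stages also argues for adequate access. Some masking may lower the absolute counts, but there is little reason to expect a threefold difference in accessibility between stages.

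The RNA's own history matters more to the wording. Between stages II and III, Vg1 moves from a broad cytoplasmic distribution towards the vegetal cortex. A cortical field can therefore gain puncta simply because more Staufen-associated transcripts have arrived, without any change in the fraction associated. This could account for much or all of the rise, and would still be a real local accumulation.

Subtracting background gives 20 puncta at stage II and 60 at stage III, so the result to report is a threefold increase, rather than the uncorrected 2.6-fold. It implies that Staufen–Vg1 proximity events become more abundant at the vegetal cortex by stage III, consistent with Staufen accompanying Vg1 in localising ribonucleoprotein complexes. It does not by itself show direct binding, more Staufen per transcript or a requirement for Staufen in transport.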